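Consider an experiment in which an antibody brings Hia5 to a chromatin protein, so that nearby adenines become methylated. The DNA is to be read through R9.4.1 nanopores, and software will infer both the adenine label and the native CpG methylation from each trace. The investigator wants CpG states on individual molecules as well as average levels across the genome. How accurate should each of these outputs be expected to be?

The usual approach is to run Megalodon's all-context model, because it reports both marks. Its flaw is that reporting 6mA does not ensure correct CpG calls in the presence of 6mA.

Start with the signal. The current depends on several neighbouring bases at once, so a methylated adenine can shift the signal used to judge a nearby CpG.

A caller must then weigh two possibilities. Nanopolish and nanoHiMe express the evidence as

L = ln[P(signal | methylated CpG) / P(signal | unmethylated CpG)].

How much the shift disturbs a caller cannot be deduced from its list of outputs. On amplified DNA labelled by Hia5 in vitro, expect the all-context model to drop from excellent to near chance on single reads. Expect only a small loss from nanoHiMe or nanopolish, even though nanopolish does not model 6mA. Neural networks may cope worse with unfamiliar signals than hidden Markov models do, or the weakness may be peculiar to this model.

Next, average over reads. If the true methylated fraction is p, sensitivity is s and the false-positive rate is f, the expected level is

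m = ps + (1 − p)f.

The two kinds of error can offset each other. At p = 0.5, perfect calls and coin tosses both give 0.5. A correct average therefore does not prove correct reads. On antibody-labelled human DNA, expect Megalodon's averages to agree well with bisulfite genome-wide and nanoHiMe's to agree better, though 6mA is not established as the reason for that gap.

Finally, to measure s and f for another caller, enzyme or chemistry, use amplicons treated with M.SssI, the labelling enzyme, both or neither, and compare accuracy with and without label.

For this experiment, use nanopolish or nanoHiMe. Call L ≥ 1.5 methylated and L ≤ −1.5 unmethylated, leave the remainder uncalled, and take 6mA from nanoHiMe's 50-bp windows.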